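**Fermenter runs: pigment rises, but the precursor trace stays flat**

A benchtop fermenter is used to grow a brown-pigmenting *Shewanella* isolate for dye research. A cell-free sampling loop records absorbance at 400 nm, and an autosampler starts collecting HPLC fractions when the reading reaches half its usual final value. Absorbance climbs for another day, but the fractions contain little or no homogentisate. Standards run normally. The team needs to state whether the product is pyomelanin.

Traces like these can arise because the two instruments follow different stages of pigment formation. HPLC measures free homogentisate, which oxidizes readily. Absorbance measures the coloured products, which probably continue polymerizing long afterwards. The precursor may be mostly gone only a quarter of the way through darkening, so a halfway trigger can miss it entirely.

Move the trigger to the first sustained rise above baseline, with no delay. Use the previous run to predict that moment, and schedule additional fractions every four to six hours from half a day before it until half a day after.

Do not leave fractions standing untreated. Centrifuge at 16,000 × g for 10 minutes, add 100 µL of glacial acetic acid per mL of supernatant, centrifuge again and store at −20°C. Measure homogentisate at 290 nm and verify the peak by spiking.

This behaviour is known mainly from one *Aeromonas* strain in shaken culture. Plot precursor and absorbance together to locate the window in your vessel, and do not rule out pyomelanin from the existing fractions.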